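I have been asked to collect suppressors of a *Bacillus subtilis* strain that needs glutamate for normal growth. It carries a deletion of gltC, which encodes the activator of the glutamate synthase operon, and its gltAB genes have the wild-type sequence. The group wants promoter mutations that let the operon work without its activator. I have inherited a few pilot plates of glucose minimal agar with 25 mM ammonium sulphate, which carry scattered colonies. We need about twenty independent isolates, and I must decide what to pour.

Should I change the medium before making more plates? That would matter if glutamate synthase were gone and another enzyme had to take over. A substitute, such as aspartase running backwards, can need several times the usual ammonium, so standard agar can hide perfectly accessible mutants.

Here, though, gltAB is intact. The mutants I want will simply express it again and assimilate ammonium through the efficient native pathway, which is what this recipe suits. Extra ammonium would do nothing useful for them, and it might admit bypass mutants that I would then have to weed out.

I will keep the standard agar and scale up as usual. I will start about thirty cultures from separate colonies in medium with glutamate, wash the cells, and spread each culture on its own plate without glutamate. The wild type will serve as a positive control. After incubation at 37°C, I will restreak candidates and sequence the gltAB promoter, keeping one promoter mutant per culture so that the isolates are independent.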